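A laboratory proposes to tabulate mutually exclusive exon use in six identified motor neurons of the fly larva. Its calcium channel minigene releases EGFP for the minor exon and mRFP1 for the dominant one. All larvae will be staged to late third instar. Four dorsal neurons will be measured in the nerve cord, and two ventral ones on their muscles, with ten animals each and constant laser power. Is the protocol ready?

Developmental changes in splicing might seem the chief risk, but uniform staging takes care of them. What remains is that the site of measurement changes along with the identity of the cell. Whenever a readout varies within cells, such a design cannot separate what a cell is from where it was sampled.

Here the nerve cord supplies somata and the muscles supply terminals. For reasons not yet understood, reporters of this kind favour the dominant exon more strongly in terminals, although the evidence is limited to one gene. The ventral pair would probably stand out, suggesting a dorsal-ventral splicing difference that need not exist.

The protocol needs two changes, because freely diffusing fluorophores cannot be assumed to give one ratio per neuron. First, measure all six neurons in the same compartment, or in both with a separate table for each. Second, add the reversed colour assignment. With R1 as red/green when the dominant exon is red, and R2 as green/red when it is green, sqrt(R1 × R2) gives each compartment's calibrated ratio. Check that red detection efficiency, sqrt(R1/R2), is stable across neurons, and attribute a soma-to-terminal shift to the exon only if both constructs shift toward that exon.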